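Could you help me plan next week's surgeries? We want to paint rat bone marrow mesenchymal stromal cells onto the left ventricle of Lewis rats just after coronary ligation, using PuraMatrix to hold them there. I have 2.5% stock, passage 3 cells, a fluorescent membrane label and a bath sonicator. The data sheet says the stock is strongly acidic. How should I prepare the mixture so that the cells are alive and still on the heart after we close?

Mix the peptide with the cells while it is still acidic, and add no NaOH. Bringing it to pH 7 beforehand creates compact clumps and increases cell death within minutes. Sonicating those clumps rescues viability, but gives a milky material that is almost gone from a beating heart in an hour. The peptide probably has to finish assembling on the tissue to hold together.

With cells in Hanks' balanced salt solution (HBSS), the unneutralized mixture sits at pH 4–5, which marrow stromal cells tolerate for an hour. What needs controlling is the final peptide concentration. Aim for 0.8–1.0%, because weaker gels hold poorly and 1.2% or more quickly harms cells.

For each rat, proceed as follows.

1. Sonicate the stock to make it less viscous.
2. Calculate stock volume as final volume × target concentration ÷ stock concentration. For 80 µL at 0.8%, you need about 26 µL.
3. Add 14 µL of 30% sucrose, giving 40 µL at roughly 10% sucrose. This will not start gelation.
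4. Suspend about one million labeled cells in 40 µL HBSS.
5. Once the heart is exposed, gently pipette the two together. The salt starts gradual setting, leaving you at least twenty minutes to work.
6. Spread the mixture drop by drop over the target area.

Before the main surgeries, try several concentrations with your cells and compare dead-cell staining with a saline control at 10 and 60 minutes. Put 20 µL of each mixture on a slide, hold it vertical for five minutes, and discard any that run. Then look for labeled cells on a heart that has beaten for an hour with the chest closed. That last check matters because material can cling to glass and still leave the heart. Mix afresh for each animal, since holding times beyond an hour are untested.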